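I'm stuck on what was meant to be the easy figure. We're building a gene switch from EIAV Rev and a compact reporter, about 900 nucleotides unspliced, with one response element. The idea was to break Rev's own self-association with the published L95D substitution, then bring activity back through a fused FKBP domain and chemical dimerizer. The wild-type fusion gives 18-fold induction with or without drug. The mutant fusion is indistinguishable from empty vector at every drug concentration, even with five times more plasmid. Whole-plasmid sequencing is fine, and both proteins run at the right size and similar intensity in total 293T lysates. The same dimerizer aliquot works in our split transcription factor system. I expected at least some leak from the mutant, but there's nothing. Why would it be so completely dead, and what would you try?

My best bet is that too little of the mutant is in the nucleus. L95D disrupts nuclear localization as well as self-association, which FKBP dimerization is unlikely to fix. Short transcripts tend to tolerate poor assembly, so you were right to expect leak, and mislocalization would explain its absence despite normal expression.

Add an SV40 nuclear localization signal (PKKKRKV) to the C-terminus of both fusions, compare localization with the originals by immunofluorescence, and retest with and without drug. The signal partly restores L95D's localization without restoring self-association, so your 900-nucleotide reporter may now turn on without drug. If so, try lengthening it to a few kilobases, keeping the protein product and response element unchanged. There is no fixed cutoff, so test several lengths. Whether FKBP can replace native assembly remains uncertain.

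Check the drug's identity while you clone. Split transcription factors often use an FKBP/FRB heterodimerizer, which will not join two FKBPs, whereas AP20187 is designed for FKBP F36V pairs. Your wild-type fusion cannot reveal a mismatch because it works without drug.

If those match and the mutant is nuclear but still dead, I would work through these causes:

1. The induced dimer is too small or badly oriented. Try two tandem FKBPs at either terminus with a flexible linker of about 15 residues, and two or more response elements. Titrate AP20187 from 0.1 to 100 nM, since excess can reduce crosslinking.

2. The protein is insoluble. Total lysates hide this, so blot cytoplasmic, soluble nuclear and pellet fractions. Aggregation calls for a milder substitution, such as E109K, which localizes normally but retains some self-association and will probably need a longer reporter.

3. The fusion cannot bind the RNA. This is less likely, since L95D itself retains binding in lysates. Fuse MS2 coat protein to both constructs and replace the response element with four to six MS2 hairpins. If both export, the mutant's export function is intact and the defect lies in binding or assembly on the element. RNA immunoprecipitation with the original reporter, with and without drug, helps separate those.

For a working switch, my fallback would be to leave L95 intact and make export drug-dependent. Fuse FKBP to an export-signal mutant of Rev, and supply a functional export signal on FRB, with the matching heterodimerizer. That preserves RNA binding and assembly and should give a low off state. I would start building it alongside the localization test, unless the figure specifically needs to show rescued self-association.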